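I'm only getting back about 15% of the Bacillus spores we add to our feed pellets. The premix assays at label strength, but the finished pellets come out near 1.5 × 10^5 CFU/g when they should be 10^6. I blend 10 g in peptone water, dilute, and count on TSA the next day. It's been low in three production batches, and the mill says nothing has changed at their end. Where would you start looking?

I'd start with recovery in the lab, because spores trapped or clumped in pelleted feed are easily undercounted. Heat damage at the mill comes next, then underdosing or poor mixing.

To separate them, collect mixer mash, conditioned mash and cooled pellets from one run, taking several samples of each. Also spike blank ground pellets with premix at the target level. A low spike points to extraction or inhibition, although a good one doesn't exclude spores trapped during pelleting. Low mixer mash with a good spike points to dosing, and a drop afterwards means processing loss or trapping.

For better extraction, grind the pellets without heating them, soak 25 g in 225 mL of diluent with 0.1% Tween 80 for 30 minutes, and blend for two minutes. Compare that with your current method, with and without 10 minutes at 80 °C, and read at 24 and 48 hours. If calculated counts rise with dilution, suspect inhibitors such as copper, zinc or acids.

If the loss persists after conditioning or the die, get the actual temperature and retention logs, since unchanged settings may always have been too harsh. Try cooler, shorter conditioning, or fall back on application after pelleting or a measured overage. For low mash, check the inclusion arithmetic and weighing records.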